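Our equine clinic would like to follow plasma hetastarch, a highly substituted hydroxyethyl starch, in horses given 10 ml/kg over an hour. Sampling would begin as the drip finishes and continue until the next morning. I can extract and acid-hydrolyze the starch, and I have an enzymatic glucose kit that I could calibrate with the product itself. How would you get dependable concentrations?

Metabolism starts during the drip, so even your earliest sample may differ from the product. Your kit underreads starch more substituted than its calibrator. Pigs given low-substituted starch can show a sizable shortfall against total glucose as infusion ends. For horses and hetastarch, that is a risk of unknown size and timing.

Assaying hydrolysates with o-toluidine should avoid it by including substituted glucose. Validate that assay with pre-dose blanks and cold spiked horse plasma. Then use it from the first sample onward, unless paired measurements in a few horses show acceptable agreement at both ends of your window.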